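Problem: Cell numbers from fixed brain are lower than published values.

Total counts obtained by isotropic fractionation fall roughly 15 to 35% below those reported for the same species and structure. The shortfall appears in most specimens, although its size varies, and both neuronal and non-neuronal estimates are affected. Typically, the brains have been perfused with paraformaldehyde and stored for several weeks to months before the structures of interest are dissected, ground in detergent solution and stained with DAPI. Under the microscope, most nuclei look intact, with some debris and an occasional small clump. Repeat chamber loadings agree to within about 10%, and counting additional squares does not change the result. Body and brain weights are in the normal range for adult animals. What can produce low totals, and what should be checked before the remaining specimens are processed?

The likeliest cause is that some nuclei never reach the counted suspension, because they remain in unground fragments or on the glassware. Agreement between loadings shows only that sampling is consistent.

Months in paraformaldehyde make tissue tough, so check dissociation first. Stain the residue in the homogenizer and inspect the clumps. If they are packed with nuclei, mince more finely and grind longer, stopping when successive counts plateau. Falling counts with broken nuclei indicate overgrinding. Move the remaining brains into buffer with azide at 4 °C, or cryoprotectant at −20 °C.

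Next, count an extra rinse of the pestle, homogenizer and pipettes, along with any discarded supernatant. If these hold many nuclei, pool more rinses and take totals before spinning or filtering. Measure the final volume, including rinses and stain, and verify the chamber factor.

The dissection may also differ from the published one, particularly in its inclusion of white matter. Compare structure weights and nuclei per milligram. Low weight with normal density suggests missing tissue, whereas normal weight with low density suggests processing loss. If your totals are summed from small pieces cut out of sections, unseen handling losses can add up, so check them against the same structure dissected whole from the unsectioned opposite side.

Before continuing, process one hemisphere as usual and the other with thorough grinding and rinsing. If they agree and the residues are empty, strain, age or methodological differences may explain the gap, which stereology on a spare specimen can test.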